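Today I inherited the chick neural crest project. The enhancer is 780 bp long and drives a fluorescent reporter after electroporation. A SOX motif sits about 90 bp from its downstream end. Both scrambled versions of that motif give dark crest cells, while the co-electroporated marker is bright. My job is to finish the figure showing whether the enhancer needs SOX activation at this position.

What do the scrambles actually tell me? They agree, but each could leave a malformed complex that stops the other sites from working. I need to see how the enhancer behaves with that whole patch gone.

I'll trim 120 and 170 bp from the downstream end and electroporate these beside the full-length construct. For each, I'll count expressing embryos among marker-positive ones and note where and how brightly they glow. Dim truncations would back activating input, allowing for the other sites lost.

Bright truncations would mean that the rest can manage alone, and I'd want to know why. I would turn around a 60-bp block containing the motif, once scrambled and once intact, then shift the boundaries to check for junction effects. If both glow, I favor local disruption. There is little precedent for that rescue, so I won't count on it.

Trimming might also remove a repressor that SOX normally counters. Before writing SOX off, above all if the inverted scramble stays dark, I'll mutate each neighbor with and without the scramble and look for brighter or recovered signal.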